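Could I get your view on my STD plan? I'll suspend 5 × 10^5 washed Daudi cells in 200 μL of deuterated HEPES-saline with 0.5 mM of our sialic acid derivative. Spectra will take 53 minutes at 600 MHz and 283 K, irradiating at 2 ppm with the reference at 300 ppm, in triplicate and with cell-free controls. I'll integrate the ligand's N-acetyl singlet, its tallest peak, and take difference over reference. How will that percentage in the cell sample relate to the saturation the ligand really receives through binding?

For difference over reference to report binding, the pulse has to saturate the cells' macromolecules while leaving the ligand untouched. So where does your ligand resonate? A sialic acid N-acetyl methyl sits at about 2.0 to 2.1 ppm, right where you're irradiating. At 600 MHz that is within roughly 60 Hz, inside the bandwidth of typical saturation pulses. You'll saturate that singlet directly in every ligand molecule, bound or free, while the 300 ppm reference leaves it intact.

Could the cell-free control rescue it? It will reveal the problem by giving a huge difference signal too. But subtracting would mean looking for perhaps a few percent between two nearly saturated peaks, and an already saturated methyl has little magnetisation left to lose through binding.

I'd move the irradiation to around −1 ppm, where broad cellular resonances can still be saturated, and confirm that ligand alone gives a blank difference spectrum. As planned, your percentage will grossly overstate the saturation received through binding, probably approaching 100% with or without cells.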